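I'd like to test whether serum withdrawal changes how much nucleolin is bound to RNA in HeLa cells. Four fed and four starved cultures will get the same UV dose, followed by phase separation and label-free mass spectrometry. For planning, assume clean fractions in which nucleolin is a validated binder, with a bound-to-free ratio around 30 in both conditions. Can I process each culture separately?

Yes, separate processing suits this experiment. The trouble with interphase measurements comes when UV enrichment is used to declare a new binder, or when much of a protein's signal is unbound. Some protein rises with UV without detectable RNA, and near a bound-to-free ratio of 3, changes in that free pool can still mislead. Your protein is already validated and sits about ten times above that level in clean fractions, so nearly all of its signal represents bound protein.

Harvest matched cell numbers and keep the irradiation geometry constant. Save some input lysate from every culture. Extract fed and starved samples in balanced batches with your usual cleanup, digest them identically, and randomize the injection order.

Quantify nucleolin from the same peptides throughout, and normalize the runs as you normally would. For each culture, subtract the log input intensity from the log fraction intensity, so that a change in abundance isn't read as a change in binding. Compare those values between groups and report the difference with its confidence interval. Go ahead with the label-free design.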